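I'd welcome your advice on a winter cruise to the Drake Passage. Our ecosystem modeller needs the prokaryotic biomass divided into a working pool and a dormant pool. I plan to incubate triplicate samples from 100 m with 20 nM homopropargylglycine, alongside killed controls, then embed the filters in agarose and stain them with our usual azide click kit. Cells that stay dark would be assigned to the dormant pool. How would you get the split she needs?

Replace your kit with the complete picolyl azide and copper protectant formulation. Standard azide finds only about half as many active cells in these waters, so your modeller would receive a badly inflated dormant pool.

Click the filters without agarose, as embedding first doubles background in aged seawater. Next, dry them cell-side down on slides coated with 3% gelatine and peel them off, for roughly threefold lower background. Score live and killed samples at one exposure, and base her two pools on the fraction above the killed-control threshold on those slides.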